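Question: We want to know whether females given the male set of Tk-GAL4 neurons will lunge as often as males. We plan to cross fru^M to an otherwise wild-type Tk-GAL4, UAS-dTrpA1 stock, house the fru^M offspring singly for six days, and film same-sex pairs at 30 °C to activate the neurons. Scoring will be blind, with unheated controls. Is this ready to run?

Best answer: Your comparison takes a transformation to be complete because the transforming allele is present. But what an allele achieves can depend on what lies opposite it. If the conversion is partial, any test of function confuses missing parts with parts that work differently.

Your females will be fru^M/+, a genotype that specifies these neurons incompletely. If they lunge less, you might conclude that a full male set is less effective in a female, without ever having supplied a full set. The same single copy of fru^M does give male cell number and gross morphology over the fru^4-40 deficiency. Why the second allele matters is unresolved.

Put fru^4-40 into the activation stock first, recombining it with any third-chromosome transgenes, and film fru^M/fru^4-40 females. Include females without fru^M, and +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves. Expect even females with every cell to lunge far less than males. To show that this gap isn't due to cell number, use a reporter to confirm about five to six FruM-positive Tk-GAL4 neurons per hemibrain in the genotype you film.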